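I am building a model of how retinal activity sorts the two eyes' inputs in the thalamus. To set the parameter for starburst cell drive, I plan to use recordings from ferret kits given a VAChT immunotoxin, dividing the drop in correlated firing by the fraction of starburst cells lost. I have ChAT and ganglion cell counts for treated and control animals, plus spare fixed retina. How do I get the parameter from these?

Count horizontal cells before fitting anything, using calretinin on vertical sections at matched eccentricity. Your firing change reflects every population the injection damaged, so dividing by starburst loss assumes nothing else contributed. Yet killing follows uptake and vulnerability, which antibody staining cannot reveal, and horizontal cells may fall as far as the target while most ganglion cells remain.

Compute 1 − (treated density / control density) for each class, since collateral damage may differ between preparations. If another class is substantially depleted, your ratio describes a mixed lesion, and the starburst parameter requires a more selective manipulation.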